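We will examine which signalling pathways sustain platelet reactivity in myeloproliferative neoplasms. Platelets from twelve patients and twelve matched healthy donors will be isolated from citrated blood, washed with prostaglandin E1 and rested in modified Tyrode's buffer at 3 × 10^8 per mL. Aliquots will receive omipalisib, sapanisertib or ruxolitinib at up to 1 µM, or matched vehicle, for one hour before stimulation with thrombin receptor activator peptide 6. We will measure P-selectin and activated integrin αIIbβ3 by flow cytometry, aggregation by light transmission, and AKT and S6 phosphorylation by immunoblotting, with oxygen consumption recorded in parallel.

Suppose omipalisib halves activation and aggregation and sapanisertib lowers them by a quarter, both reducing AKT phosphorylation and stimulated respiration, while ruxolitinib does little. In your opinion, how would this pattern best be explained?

The three drugs act at different points. The peptide activates PAR1, which drives calcium release and protein kinase C, while PI3K and AKT reinforce secretion and sustain integrin activation. Omipalisib inhibits both PI3K and mTOR. Sapanisertib mainly inhibits the two mTOR complexes, reducing AKT Ser473 phosphorylation while leaving much PI3K signalling intact. JAK2 chiefly mediates thrombopoietin priming and is largely dispensable for the PAR1 response.

Could the weaker responses reflect dying platelets? Roughly a quarter to a half would have to become unresponsive within an hour. Direct BCL-XL inhibitors can act on that timescale, but kinase inhibitors generally promote apoptosis over many hours, often through transcriptional changes unavailable to platelets. Loss of AKT phosphorylation takes minutes. Death on the required scale is therefore unlikely, and annexin V staining with preserved resting respiration would readily confirm this.

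Could ruxolitinib simply run short in a dense suspension? At 1 µM and 3 × 10^8 platelets per mL, there are about two million drug molecules per platelet, against perhaps thousands of JAK2 molecules. With little protein to bind the drug and a potency in the nanomolar range, depletion is implausible.

The respiration result needs only modest care. Secretion and shape change consume ATP, so weaker activation itself lowers oxygen demand. A smaller stimulated rise need not indicate mitochondrial damage or be the cause of the inhibition.

The best explanation is that PI3K–AKT–mTOR signalling amplifies PAR1-driven activation and its accompanying energy use. Omipalisib does more because it also blocks mTOR-independent PI3K outputs, such as Rap1-dependent integrin activation, while the remaining response runs through calcium and protein kinase C. Ruxolitinib does little because acute JAK2 activity is not needed in washed platelets, which leaves room for an earlier role in megakaryocytes. The dependence would be specific to the disease only if patients' platelets were affected more than those of the donors.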